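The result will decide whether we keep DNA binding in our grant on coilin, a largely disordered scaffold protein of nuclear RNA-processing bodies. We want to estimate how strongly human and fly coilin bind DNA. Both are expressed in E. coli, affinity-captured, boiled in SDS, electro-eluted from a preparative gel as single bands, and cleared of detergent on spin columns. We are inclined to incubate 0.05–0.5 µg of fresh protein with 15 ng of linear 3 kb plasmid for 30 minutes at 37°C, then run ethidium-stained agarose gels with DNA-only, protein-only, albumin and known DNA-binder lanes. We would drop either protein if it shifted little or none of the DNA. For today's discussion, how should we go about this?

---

Boiling in SDS unfolds coilin, but a largely disordered protein has little structure to lose, and binding through flexible basic stretches should return once detergent is removed. Residual SDS could mask those stretches, although the spin columns address that directly. Neither point is a strong reason to change the purification.

The amounts are also reasonable. Fifteen nanograms of a 3 kb plasmid is about 8 femtomoles, while 0.05–0.5 µg of a protein of roughly 60–70 kDa is about 0.8–8 picomoles. That supplies one hundred to one thousand proteins per plasmid, enough for a visible shift if binding is reasonably tight and the sites are free.

They may not be free, however. Lysis exposes coilin to abundant bacterial RNA and DNA, which can accompany it through affinity capture. SDS separates the partners without destroying the nucleic acid, and fragments of many lengths then travel towards the same electrode as the protein. Those in the excised slice would be missed by Coomassie staining, electro-eluted with coilin and probably passed by a column designed to trap detergent. They could then rebind. Just 5% RNA by mass in 0.5 µg of protein is 25 ng, more than all the plasmid offered. A good binder could therefore appear inactive, and unequal contamination could mimic a difference between species. Albumin and the known binder would behave normally, while the protein-only lane might miss diffuse RNA, which stains weakly with ethidium.

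Carried-over nucleic acid is a substantial risk, though not a certainty, so the titration should go ahead with two additions. Treat part of each preparation with RNase A and DNase I before the preparative gel, which then separates the enzymes from coilin, and assay it beside untreated material. Also confirm that the treated protein's 260/280 absorbance ratio is near 0.6. Estimate apparent affinity from the concentration that shifts half the DNA, and drop a protein only if its demonstrably clean preparation still binds poorly.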